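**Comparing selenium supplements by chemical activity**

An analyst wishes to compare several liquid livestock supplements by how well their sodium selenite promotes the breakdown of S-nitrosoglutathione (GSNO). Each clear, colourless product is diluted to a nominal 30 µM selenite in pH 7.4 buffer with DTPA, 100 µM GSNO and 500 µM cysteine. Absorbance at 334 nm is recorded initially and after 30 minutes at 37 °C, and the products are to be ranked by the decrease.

Two processes contribute to that final reading. GSNO disappears within the first few minutes, lowering the absorbance. The selenite and thiol mixture also yields broadly absorbing products, which drive it back up to a constant level. Their identity is uncertain, although colloidal selenium is plausible. Even after A500 is deducted, they can account for something like half the original signal. A more active supplement may consequently rank below a weaker one.

The analyst should therefore follow the whole reaction. After scanning GSNO by itself, she adds the supplement and finally cysteine, acquiring a spectrum every half minute. With A defined as A334 − A500, the extent is (A_start − A_min)/A_start, quoted with the time of the minimum. Where the curve rebounds, true conversion may be higher, and she examines the spectra for disappearance of the GSNO band.

Because every active supplement may reach completion, ranking rests on speed. She fits the descending portion to A(t) = c + a·exp(−bt) and compares b. Further dilution to 0.5–3 µM selenite slows the reaction and reduces the interference.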